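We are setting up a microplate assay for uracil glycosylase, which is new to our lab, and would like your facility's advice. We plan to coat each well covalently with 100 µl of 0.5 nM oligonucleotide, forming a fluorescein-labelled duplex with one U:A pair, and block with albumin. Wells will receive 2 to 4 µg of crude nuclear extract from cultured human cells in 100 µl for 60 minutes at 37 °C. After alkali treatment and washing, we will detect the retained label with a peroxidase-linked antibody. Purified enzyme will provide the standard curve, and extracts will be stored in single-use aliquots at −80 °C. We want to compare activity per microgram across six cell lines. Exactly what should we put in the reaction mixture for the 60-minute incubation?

We are measuring loss of label, so anything in the extract that cuts the DNA or shields the uracil could distort the comparison, while purified enzyme still gives a perfect standard curve.

Nucleases are the obvious concern. Most need magnesium, whereas uracil glycosylase doesn't, so EDTA should suppress them and also prevent repair of the abasic site. We don't need AP endonuclease, because alkali breaks the strand. Covalent attachment protects against washing losses, and single-use aliquots avoid repeated thawing.

Would a plain EDTA buffer be enough, then? Each well holds at most 100 µl × 0.5 nM = 50 fmol of substrate. Assuming an average protein mass of 50 kDa, even our smaller dose supplies 2 µg ÷ 50,000 g/mol = 40 pmol of protein. If just 1% binds DNA, that is 0.01 × 40 pmol = 400 fmol, well above the substrate. Nuclear proteins, including end-binders such as Ku, could therefore cover the duplex, and differences in masking could look like differences in activity. Albumin blocks the plastic but won't prevent this, and neither will EDTA.

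Excess uracil-free competitor DNA should divert those proteins and any residual nuclease. It may also slow the glycosylase, which argues for a moderate amount, matched in the standards.

We should use 100 µl containing 20 mM Tris-HCl at pH 7.8, 60 mM NaCl, 5 mM EDTA, 1 mM DTT, 0.1 mg/ml nuclease-free albumin and 1 µg of sonicated salmon sperm DNA, plus extract or standard in equal volumes of extraction buffer, with no magnesium, ATP or dNTPs. We can be confident of uracil-dependent label loss in this buffer, but less sure of the best competitor dose. We should therefore titrate it once, including zero, choosing a level where activity is proportional to extract, and run a matched T:A duplex with each extract to reveal nonspecific loss.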